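A microscopist focusing on a cell's membrane might assume that the flickering light comes from tagged receptors there. But the focus is far deeper than the membrane, and receptors moving inside the cell get counted as surface ones.

Tissue culture has a counterpart. Loose cells perched on a cell sheet can take up a marker gene, and from overhead they look like successful delivery to the sheet itself. In both cases, being close passes for belonging.

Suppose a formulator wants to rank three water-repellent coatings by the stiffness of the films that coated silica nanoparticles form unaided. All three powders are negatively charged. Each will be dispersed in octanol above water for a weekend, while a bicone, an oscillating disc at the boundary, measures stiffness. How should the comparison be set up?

Like the microscopes, the disc cannot separate members from neighbours, here attached particles from sediment. The boundary can repel negative silica, yet water seeping into octanol probably makes it clump and fall there anyway. Stiffness then rises without levelling off, and the winning coating could simply be the one that settles fastest.

Saturating the oil with water beforehand may hasten this. So stand each powder in dry, damp and saturated oil, and dry oil over water, for the whole weekend, copying the cell's material and depth. Measure cloudiness and how much stays suspended. If water encourages settling, start dry and compare only readings taken before sediment builds. Seek separate evidence of attachment by checking that each powder lowers a hanging drop's interfacial tension against a particle-free blank.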